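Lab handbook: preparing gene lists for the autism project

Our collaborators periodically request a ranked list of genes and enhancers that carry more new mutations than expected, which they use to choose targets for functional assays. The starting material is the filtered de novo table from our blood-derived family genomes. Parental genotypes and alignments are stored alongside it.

1. Before ranking, tally SNVs per child, because one child with hundreds can create false hotspots.
2. View those children's calls by coordinate. A deletion dominating a parent's blood makes inherited variants in one region pass as de novo.
3. At each pileup, compare parental heterozygosity with other samples. Its loss, with trace alternate reads, identifies the parent. Validating the child cannot help, since the variants really are there.
4. Mask the region to confirm that the count normalizes, then rank without that trio. Otherwise, genes in the deleted segment may wrongly top the list.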